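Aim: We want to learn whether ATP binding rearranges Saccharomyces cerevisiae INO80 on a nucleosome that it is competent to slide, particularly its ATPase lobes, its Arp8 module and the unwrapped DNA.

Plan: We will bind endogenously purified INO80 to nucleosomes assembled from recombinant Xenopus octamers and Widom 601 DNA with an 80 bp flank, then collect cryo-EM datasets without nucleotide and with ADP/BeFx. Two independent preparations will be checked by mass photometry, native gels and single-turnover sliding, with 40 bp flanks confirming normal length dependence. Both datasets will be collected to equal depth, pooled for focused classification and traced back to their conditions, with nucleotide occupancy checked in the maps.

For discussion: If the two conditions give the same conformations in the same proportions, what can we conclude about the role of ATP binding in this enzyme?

A null result depends on our having given the enzyme a fair chance to change. The occupancy check and pooled classification cover failed binding and unequal processing, but both datasets share one untested choice. Our INO80 is from yeast and our histones are from Xenopus. Histones are well conserved, yet those of budding yeast are among the more divergent, and this remodeler works by holding their surfaces while it pumps DNA.

Would our assays notice a poor fit? We have no native substrate for comparison, so slow sliding could pass as normal, with its flank preference intact. Meanwhile, the mismatch might favour an inactive conformation so strongly that ADP/BeFx barely shifts the population. We would then see the same lobes, Arp8 module and DNA in both maps, and miss a real rearrangement.

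We could conclude only that the analogue has no visible effect on this mixed complex. To answer our aim, we should image both conditions on nucleosomes built with yeast histones, after a quick comparison of sliding rates with each histone source under identical conditions.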